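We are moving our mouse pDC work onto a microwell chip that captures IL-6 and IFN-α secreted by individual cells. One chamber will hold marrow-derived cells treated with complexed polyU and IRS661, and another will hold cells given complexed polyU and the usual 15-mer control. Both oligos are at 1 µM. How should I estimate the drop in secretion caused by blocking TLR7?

Fix the reference first. The 15-mer can stimulate mouse pDCs, inflating IL-6 even when agonist-driven IFN-α looks unaffected. Substitute a 1 µM IRS661 scramble matched in length, composition and backbone. Evidence on either control is sparse, so test vehicle, scramble and IRS661 in separate chambers with medium, transfection reagent and complexed polyU. For both cytokines, require the scramble to match vehicle in every condition, especially those without agonist. Then calculate 1 − (IRS661 / vehicle) from baseline-subtracted mean secretion, and confirm that using the scramble as the denominator agrees.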